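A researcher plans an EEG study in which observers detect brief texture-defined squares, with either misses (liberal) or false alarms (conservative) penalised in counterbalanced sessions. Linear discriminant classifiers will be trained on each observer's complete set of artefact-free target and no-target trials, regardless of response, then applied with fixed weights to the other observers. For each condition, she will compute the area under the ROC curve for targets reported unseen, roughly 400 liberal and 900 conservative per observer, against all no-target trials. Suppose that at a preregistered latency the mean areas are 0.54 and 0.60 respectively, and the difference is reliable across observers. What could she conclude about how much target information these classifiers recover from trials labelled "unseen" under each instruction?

Each target evokes a variable response, which reaches the scalp, survives artefact rejection and receives a classifier score. Training ignores reports and uses other observers, so overfitting cannot create the gap. Unequal trial counts affect the precision of the area, not its expected value.

Trials are then left behind at sorting. Liberal observers call even weak evidence "seen", leaving the weakest targets as misses, whereas conservative observers leave stronger ones in. With equal target totals, adding 500 trials with an area of roughly 0.65 to 400 at 0.54 gives 0.60 without any change in sensory processing.

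Finally, the no-target pool retains false alarms, which may look target-like and lower the liberal area. But with, say, 20 percentage points more false alarms, the area against those trials would need to be 0.30 lower than against correct rejections to explain everything, which is implausible with decoding this modest.

She can conclude that these classifiers recover more target information from trials labelled "unseen" under conservative instructions at that latency. The measure therefore depends on the reporting criterion, most likely through which trials get the label. It does not establish stronger unconscious processing, or that those targets were never experienced.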